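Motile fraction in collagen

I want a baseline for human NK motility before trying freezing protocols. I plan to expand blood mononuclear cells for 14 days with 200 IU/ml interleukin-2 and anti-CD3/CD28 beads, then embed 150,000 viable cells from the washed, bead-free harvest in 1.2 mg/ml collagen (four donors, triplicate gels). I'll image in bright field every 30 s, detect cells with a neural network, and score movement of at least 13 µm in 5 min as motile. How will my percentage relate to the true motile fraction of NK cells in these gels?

The readout responds to any lymphocyte-shaped object that moves 13 µm in five minutes. Bright field carries no lineage marker, and activated T cells and NK cells overlap in size, shape and speed, so an ordinary detection network will count both. The percentage is therefore an average of each population's motile fraction, weighted by its abundance.

Other cells would matter little if they made up only a few percent of the harvest. Here, however, anti-CD3/CD28 beads selectively stimulate T cells, which already form the majority of blood mononuclear cells. NK cells lack surface CD3 and start at roughly 5–15%. Interleukin-2 supports their survival and some growth, but they will be far outgrown over 14 days. As a rough estimate, the harvest will be over 90% T cells, with NK cells at a few percent or less. Washing and removing the beads leaves that composition unchanged.

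Activated T cells crawl readily through collagen and can comfortably exceed the threshold of 2.6 µm per minute. For illustration, if 97% of the cells are T cells and half of those move, the result would be 48.5% with every NK cell stationary and 51.5% with every NK cell motile. A gel containing no NK cells at all would give an equally convincing baseline.

The percentage will thus essentially be the motile fraction of expanded T cells. It could lie above or below the NK value and cannot be corrected from purity alone. For an NK baseline, the beads should be dropped and NK cells isolated by negative selection, then expanded with interleukin-2 or interleukin-15 and suitable feeders or an NK activation reagent. Flow cytometry should confirm a predominantly CD3-negative, CD56-positive harvest, ideally above 90%, before embedding.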